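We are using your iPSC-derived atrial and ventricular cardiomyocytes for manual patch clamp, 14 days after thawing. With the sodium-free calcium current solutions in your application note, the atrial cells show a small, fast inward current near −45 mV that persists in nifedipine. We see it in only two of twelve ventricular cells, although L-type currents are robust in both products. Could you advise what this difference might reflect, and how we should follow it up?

The likeliest explanation is greater T-type calcium current in the atrial cells, which is plausible for this subtype and does not suggest a faulty culture. However, calcium passing through sodium channels looks very similar in sodium-free solutions.

We suggest keeping nifedipine present and stepping from −100 to −40 mV:

- Apply 30 µM TTX first. Block implicates sodium channels, and you can exclude residual sodium as the carrier by confirming that the current grows with bath calcium.
- After washout, apply 1 µM TTA-A2 to confirm T-type current. Nickel is a less selective fallback, and 50 µM can miss Cav3.1.

If TTX blocks it, retest both products with impermeant NMDG replacing pipette cesium or potassium. These ions flow outward through sodium channels and might hide a smaller ventricular current.

Compare current densities across at least three thaws at matched culture ages, since T-type expression tends to fall with maturation. Include the negative cells, averaging 10 to 20 sweeps to reveal small currents.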